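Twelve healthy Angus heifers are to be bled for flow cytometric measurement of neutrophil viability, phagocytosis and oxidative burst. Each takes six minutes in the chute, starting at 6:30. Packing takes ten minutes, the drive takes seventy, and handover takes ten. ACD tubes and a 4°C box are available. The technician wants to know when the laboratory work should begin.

Ordinarily the box would wait until evening, yet neutrophils keep dying in cold ACD, with a third or more apoptotic by twelve hours. Viability holds near 90% for about three hours, and the first tube ages longest. Therefore:

Bleeding time + packing + travel + handover + margin ≤ 180 minutes.

With a 15-minute margin, 180 − 10 − 70 − 10 − 15 leaves 75 minutes, and twelve heifers need 72. Leave immediately afterwards and start isolating by 9:30. This limit is thinly documented, so compare fresh and longest-delay tubes using annexin V and propidium iodide.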